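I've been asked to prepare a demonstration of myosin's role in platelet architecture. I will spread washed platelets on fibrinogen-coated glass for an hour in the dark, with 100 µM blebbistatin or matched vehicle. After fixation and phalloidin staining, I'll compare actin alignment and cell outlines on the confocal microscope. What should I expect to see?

Blue light inactivating blebbistatin is the usual worry, but these cells stay dark until they're fixed.

I am judging a motor by the structure it builds, and a small surviving share of activity can sometimes do the whole job. Bloodstream trypanosomes keep growing with most of their mitochondrial ATPase gone. Mildly inhibited platelets also look normal, right down to adhesion length, so one needs super-resolution measurements of vinculin clusters, actin bundling and myosin clusters to see their looser packing.

For that to happen, though, enough myosin must still be working. Shape starts to give way above about 16 µM, and my 100 µM brings near-complete inhibition. Confocal morphology is sufficient there. I expect disordered actin, irregular outlines and more actin nodules, with spread area about the same. I'll stain the two conditions together, image them with the same settings, and score alignment and circularity as planned.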